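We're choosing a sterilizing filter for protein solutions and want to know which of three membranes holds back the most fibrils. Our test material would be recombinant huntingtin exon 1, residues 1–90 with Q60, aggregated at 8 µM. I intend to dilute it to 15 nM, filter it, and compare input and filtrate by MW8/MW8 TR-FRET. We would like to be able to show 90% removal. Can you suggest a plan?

At 15 nM, even your input may read blank. Huntingtin(1–97)-Q46 aggregates are undetectable in this assay below roughly 40 nM monomer equivalents. Your construct's limit is unestablished, so titrate it twofold from 2 µM to below 10 nM, in replicate, using 3.3 ng MW8-terbium and 33 ng MW8-d2 per 20 µl. Find where the signal exceeds the blank mean plus three standard deviations. Choose an input high in the proportional range, probably approaching 1 µM. If a tenth of that is several times your limit, proceed. If not, use the far more sensitive washed electrochemiluminescence (MSD) format.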